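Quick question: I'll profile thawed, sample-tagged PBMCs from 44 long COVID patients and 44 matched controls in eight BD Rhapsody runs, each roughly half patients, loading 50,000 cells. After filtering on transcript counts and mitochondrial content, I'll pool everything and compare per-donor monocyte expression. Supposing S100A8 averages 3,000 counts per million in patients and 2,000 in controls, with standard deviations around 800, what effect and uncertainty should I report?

What stands out is the eight separate captures, since runs can differ in efficiency and handling, and pooled cells may visibly group by run. For that to create a patient effect, though, patients would have to be concentrated in the runs that read high. Yours are roughly half patients each, so a run's shift hits both groups and largely cancels. It can add scatter between donors, but that is already within your standard deviation of 800. Including run as a term in the model might tighten the interval a little, while barely moving the estimate.

So I'd do the ordinary calculation, with donors as the replicates. The difference is 1,000 counts per million, and its standard error is 800 × √(2/44), or about 170. That gives t of about 5.9 on 86 degrees of freedom, with an unadjusted p well below 0.0001.

Report monocyte S100A8 as 1,000 counts per million higher in patients (95% confidence interval about 660 to 1,340), which is a 1.5-fold increase (roughly 1.3 to 1.7).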